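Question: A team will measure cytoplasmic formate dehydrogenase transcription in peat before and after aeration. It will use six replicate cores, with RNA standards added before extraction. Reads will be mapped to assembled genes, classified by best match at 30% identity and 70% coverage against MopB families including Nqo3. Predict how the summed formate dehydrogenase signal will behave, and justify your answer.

Model answer: Unequal RNA recovery is the obvious worry, but the added standards allow for it. The weaker link is pooling genes under one activity because their sequences look alike. Alignment scores are nearly blind to the loss of a cofactor's ligand, so the pool can include proteins with another job and their own regulation.

Nqo3/NuoG can enter this pool even though the classifier has an Nqo3 category. The signal would then be too high and would partly track complex I. If aeration raises complex I transcription, it could mimic induction of formate dehydrogenase or mask its decline.

No trend can be attributed to the enzyme until every contributing gene has been checked for its metal ligand. Translate the full genes, preserving selenocysteine, and align them with catalytic and cofactor-less references. Using a known structure to locate the site, retain only those with cysteine or selenocysteine. Sum reads over the retained genes, and report unresolved fragments separately.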